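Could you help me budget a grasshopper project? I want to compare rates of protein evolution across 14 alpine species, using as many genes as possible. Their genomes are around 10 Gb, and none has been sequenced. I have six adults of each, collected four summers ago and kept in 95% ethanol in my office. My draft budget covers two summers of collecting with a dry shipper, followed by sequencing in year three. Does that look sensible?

Approving that budget would write off specimens that may already hold thousands of recoverable coding sequences. Strong ethanol probably slows RNA decay by dehydrating tissue, and an assembler needs only overlapping pieces. Shotgun DNA is a poor shortcut, since nearly all of a 10 Gb genome is noncoding.

Start with a pilot on three of your grasshoppers, keeping others as vouchers. Blot each dry, powder it whole over liquid nitrogen, and extract with 900 µl of TRIzol plus 8 µl of glycogen, scaled up for body size. Choose extracts by their full Bioanalyzer profile, because a natural break in 28S rRNA can distort integrity scores. Amplify cDNA with a low-input kit, make Nextera XT libraries, select 500–700 bp, and sequence 250 bp paired ends. Assemble with Trinity, remove food and microbial transcripts, and count complete and fragmented BUSCOs separately.

Spiders stored like this can approach 90% BUSCO recovery, possibly counting fragments. That is plausible but unestablished for grasshoppers, so let the pilot decide, and budget fieldwork only for species that repeatedly fail.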